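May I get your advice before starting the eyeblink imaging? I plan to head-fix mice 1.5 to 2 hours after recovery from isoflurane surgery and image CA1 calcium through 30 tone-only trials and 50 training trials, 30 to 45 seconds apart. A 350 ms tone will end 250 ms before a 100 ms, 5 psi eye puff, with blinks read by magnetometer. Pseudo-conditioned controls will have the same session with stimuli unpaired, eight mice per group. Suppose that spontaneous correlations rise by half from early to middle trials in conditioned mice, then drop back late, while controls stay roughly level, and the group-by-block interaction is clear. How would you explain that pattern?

Let's draw the two curves, one humped and one flat, and ask what else in the preparation could bend only one of them.

We start with what lingers or accumulates. Isoflurane alters hippocampal synchrony, but most has cleared by 1.5 to 2 hours, and any residue or surgical soreness is shared. The calcium indicator buffers calcium and bleaches, the laser warms tissue, and the window presses on it, all equally in both groups. Restraint could bring fatigue or drowsiness over our roughly 40 to 60 minutes of trials, and that can shift correlations. But to explain the late fall, it would have to undo a 50% rise in conditioned mice while barely touching controls held just as long. That is unlikely to be the main cause.

Next we take the stimuli. The tone can startle, and the puff hisses, dries the cornea and arouses the mouse, while the magnetometer's magnet slightly loads the eyelid. Controls get all of these too. What differs is that the tone predicts the puff, so conditioned mice could blink or brace differently, adding shared motion to the traces. Those responses cluster around the stimuli, though, and we are measuring spontaneous activity between them. Conditioned blinks also tend to grow or plateau, which fits poorly with a late decline.

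So we read the pattern as a transient, pairing-dependent increase in CA1 co-activity. The likeliest explanation is that shared input or excitability rises while the association across the 250 ms gap is being acquired, then subsides as the puff becomes predictable and activity settles into a more selective pattern. Attention recruited by the pairing may be part of that process. The correlations alone don't establish synaptic change, and their fall needn't mean forgetting. We can go ahead as planned and line up each mouse's peak with its blink learning curve.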